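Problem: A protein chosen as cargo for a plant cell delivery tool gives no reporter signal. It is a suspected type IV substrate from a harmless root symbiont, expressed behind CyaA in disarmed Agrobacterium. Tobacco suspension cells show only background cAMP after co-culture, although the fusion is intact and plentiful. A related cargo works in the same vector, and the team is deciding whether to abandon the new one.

Remedy: Try cargo–CyaA before discarding it. One negative orientation settles nothing, since an intact fusion can be impossible to export. Some substrates need the reporter at the C-terminus even though secretion signals generally lie there, and related cargoes may require opposite layouts. Swap the order without changing promoter or backbone, verify expression, and assay both layouts in secretion-proficient and secretion-deficient bacteria beside the working cargo and CyaA alone. Keep the cargo if either layout consistently gives secretion-dependent cAMP above background. Build both layouts for subsequent cargoes from the outset.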